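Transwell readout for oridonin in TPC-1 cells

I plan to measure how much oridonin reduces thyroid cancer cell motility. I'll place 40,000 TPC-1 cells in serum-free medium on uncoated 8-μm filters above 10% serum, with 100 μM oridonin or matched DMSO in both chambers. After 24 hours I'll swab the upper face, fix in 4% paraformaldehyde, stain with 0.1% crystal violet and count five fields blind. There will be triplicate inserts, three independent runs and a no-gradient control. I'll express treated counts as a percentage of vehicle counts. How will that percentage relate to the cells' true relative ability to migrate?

A cell appears on the underside of the filter only if it survives, attaches, crosses and stays attached. The count therefore measures motility only when the treated and vehicle populations remain comparably healthy.

The dose makes that unlikely. Oridonin is a thiol-reactive electrophile that causes cell-cycle arrest and apoptosis, with half-maximal effects in many cancer lines at roughly 5 to 30 μM over a day or two. Here the cells receive 100 μM for 24 hours, initially without serum to bind the drug. Slower division alone might distort the count by up to roughly twofold, but killing could remove most cells. If only 10% survived and migrated normally, the assay would report about 90% inhibition. Neither DMSO nor the no-gradient control would reveal this.

The percentage will probably be very low, perhaps near zero, and will understate relative migratory ability by mistaking death for immobility. With few survivors, a viability correction would also be unreliable. The remedy is to titrate oridonin under the same medium and density conditions, choose doses retaining at least about 90% of vehicle viable cell numbers, probably in the low micromolar range, and shorten migration to about 6 to 12 hours. Parallel unswabbed inserts can confirm comparable total attached cells.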